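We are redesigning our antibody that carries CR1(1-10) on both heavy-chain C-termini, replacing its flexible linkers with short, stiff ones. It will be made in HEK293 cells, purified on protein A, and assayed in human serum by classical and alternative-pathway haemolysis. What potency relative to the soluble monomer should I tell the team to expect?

You are keeping the number of binding units while changing how they are held. Two units on one scaffold can outperform two loose ones if, once the first has docked, the second can reach a nearby target. Potency then depends on reach and target spacing as well as number.

For you, those targets are C3b molecules clustered on the red cell. Promising twofold throughout could greatly understate alternative-pathway activity, although stiff linkers might also reduce the benefit. I can't predict how much will remain.

Tell the team that established two-unit fusions are about 6 to 12 times as potent as monomer in the alternative pathway, probably through bivalent C3b binding, and about twice as potent in the classical. Treat these as two separate benchmarks that need remeasuring. Titrate the new design, the old design and the monomer together, and calculate molar IC50 ratios for each pathway. If the synergy survives, the new alternative ratio should stay well above two.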